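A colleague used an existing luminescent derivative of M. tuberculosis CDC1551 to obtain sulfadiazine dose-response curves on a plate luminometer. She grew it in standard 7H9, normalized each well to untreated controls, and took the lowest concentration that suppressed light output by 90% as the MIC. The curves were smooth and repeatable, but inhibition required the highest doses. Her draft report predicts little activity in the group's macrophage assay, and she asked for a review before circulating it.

The measurements are sound, but the prediction does not follow. The reporter inherits CDC1551's defective methionine synthase, MetH. In 7H9, MetE covers for it. Host cells appear to provide vitamin B12, which represses MetE, stranding folate in its methylated form and greatly increasing sulfonamide sensitivity. No instrument can detect that in broth lacking B12.

She should repeat the curves with no supplement, with light-protected 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine, adjusting B12 until the endpoint stops moving. A MetH-intact reporter belongs in all three media.

Each curve needs its own untreated control, and she should inspect the raw signals first. B12 alone may halt growth, which invalidates the MIC, and normalization would conceal that.

The figure to report is MIC without B12 divided by MIC with B12. It should be large only for CDC1551, and persistence with methionine would argue against simple starvation.

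Because the supporting evidence is narrow, she should verify both strains by plating from treated and untreated macrophages at 0 and 72 hours, keeping 10% fetal bovine serum throughout.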